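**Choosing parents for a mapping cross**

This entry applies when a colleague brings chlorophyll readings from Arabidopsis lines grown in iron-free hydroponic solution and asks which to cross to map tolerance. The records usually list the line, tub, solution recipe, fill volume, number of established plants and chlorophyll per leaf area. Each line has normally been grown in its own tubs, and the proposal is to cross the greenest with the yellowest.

Confirm that the contrast survives equal volume per plant before making any cross. A line that merely established more seedlings can look tolerant, and months of mapping could follow a difference created by the tubs.

1. **Calculate manganese and zinc supply for every tub.** Use concentration × volume ÷ plant number. Iron-starved roots take in both metals through IRT1, and manganese through NRAMP1, which probably worsens chlorosis. Fuller tubs offer less per plant and tend to stay greener.
2. **Regrow candidates whose supplies were unequal or small.** Allow one plant per 400 ml for the strongest symptoms, or one per 100 ml if shelves are limited. Replicate with extra vessels so that each share stays fixed.
3. **Remove only iron.** Retain normal Hoagland manganese and zinc and sufficient sulphate. Lowering both metals, or starving plants of sulphur, can make a sensitive line look healthy.
4. **Use one renewal schedule.** Its influence is untested, but withholding changes may deplete more than iron.
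5. **Pilot several densities, then fix one for all lines and treatments.** Choose by measured chlorophyll. Support for the density effect is limited to one accession in short days, so its size may differ in these lines.
6. **Measure young leaves formed during treatment.** Include iron-supplied plants at the same density to reveal lines that are naturally dark. Extract discs in pure acetone in darkness and read absorbance (A) at 661.6 and 644.8 nm. Chlorophyll per area is (7.05 × A661.6 + 18.09 × A644.8) × extract volume in ml ÷ disc area in cm², giving µg/cm².
7. **Investigate weak yellowing.** Recheck density and assay leaf iron, manganese and zinc, because colour alone demonstrates neither contamination nor better iron uptake.
8. **Cross lines that still differ.** Score their progeny at the same volume per plant so that the trait remains comparable.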